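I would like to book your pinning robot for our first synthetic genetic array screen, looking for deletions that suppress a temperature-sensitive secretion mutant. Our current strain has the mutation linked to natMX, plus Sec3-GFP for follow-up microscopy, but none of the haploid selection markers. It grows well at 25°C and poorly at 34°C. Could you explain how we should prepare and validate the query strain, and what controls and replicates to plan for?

Cross the mutation into an SGA starter strain first, and allow about six weeks for construction and a pilot before the full robot run. I would leave Sec3-GFP out, since a tagged exocyst subunit could modify your phenotype, and a HIS3 or kanMX marker on it would defeat the selections.

1. Cross a MATa isolate to Y7092, which is MATα and carries can1Δ::STE2pr-Sp_his5 and lyp1Δ. If your strain is not S288C, rebuild the allele directly in Y7092 instead.
2. Dissect about 40 tetrads and keep two or three MATα, GFP-free segregants resistant to clonNAT (100 µg/ml), canavanine and thialysine (50 µg/ml each, without arginine or lysine). They should still require histidine, because the reporter is active only in MATa cells.
3. Sequence the allele, confirm that temperature sensitivity follows natMX, and check rescue by the wild-type gene. Freeze stocks immediately.
4. Test growth at 25, 30, 32, 34 and 37°C, and choose the lowest temperature giving a strong defect. Confirm by pinning, since heavy inocula can mask sensitivity.
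5. Pilot one or two library plates, including a known suppressor if available. Sporulate at 22°C for five to seven days, and keep all other steps at 25°C until the final test. Use monosodium glutamate instead of ammonium sulfate in synthetic media containing G418 or clonNAT.
6. Screen at 1536 density with four colonies per deletion, ideally using two independent query isolates, alongside a wild-type natMX control query. Pin the final double mutants to both 25°C and your test temperature.

Each run takes three to four weeks, so book sessions for mating, diploid selection, sporulation, three or four haploid selections and the temperature test.

When scoring, normalise for plate and edge effects, and set aside genes linked to your query, CAN1 or LYP1. Confirm hits by tetrads and spot assays, since spontaneous suppressors are a common false positive, then bring Sec3-GFP back for microscopy. When you do, spot the single and double mutants with and without it, since a tag that is harmless in wild type can still weaken or strengthen a mutant phenotype.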